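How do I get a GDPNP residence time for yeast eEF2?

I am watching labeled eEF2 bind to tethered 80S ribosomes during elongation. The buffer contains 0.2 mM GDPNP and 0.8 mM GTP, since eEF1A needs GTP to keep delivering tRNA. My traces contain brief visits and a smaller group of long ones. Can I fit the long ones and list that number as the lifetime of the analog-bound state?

Best answer: One mixture cannot establish that. Bacterial EF-G appears to escape stalls by swapping GDPNP for GTP while staying on the ribosome. Recapturing analog extends the wait, so analog-rich mixtures lengthen stalls severalfold. That mechanism is inferred from kinetics, and eEF2 needs its own test.

Run at least three ratios at 1 mM total, plus GTP alone. Fit two exponentials to each, letting both the slow lifetime and slow fraction vary, and correct for bleaching. If only the fraction climbs, an intrinsic lifetime fits. If the lifetime climbs too, exchange is supported, so quote each value with its ratio.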